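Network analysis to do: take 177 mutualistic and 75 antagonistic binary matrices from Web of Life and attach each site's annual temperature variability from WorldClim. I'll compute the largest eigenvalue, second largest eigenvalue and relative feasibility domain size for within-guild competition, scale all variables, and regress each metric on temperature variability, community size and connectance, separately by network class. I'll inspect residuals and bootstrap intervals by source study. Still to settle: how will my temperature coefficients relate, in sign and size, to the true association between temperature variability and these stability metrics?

All three metrics are calculated from the matrices, so they depend on size and connectance for purely mathematical reasons. The largest eigenvalue of a binary network, for example, tends to rise with the number of links per species, and the feasibility domain changes with the number of competitors and their overlap in partners. Size and connectance also reflect sampling effort, which differs among studies.

Could the temperature coefficient then be an accident of which predictors I include? With standardized variables, the unadjusted slope equals the adjusted slope plus, for each covariate, its coefficient multiplied by its correlation with temperature variability. As an illustration, a size coefficient of 0.6 and a correlation of −0.2 would make the two slopes differ by 0.12, enough to reverse a weak association.

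That difference would have a clear meaning, however. Dropping size would let temperature take credit for differences between large and small networks. The useful comparison is between networks of similar size and connectance, and my model fixes those two controls in advance for every metric and both classes. The adjusted estimate would become unstable if temperature variability were nearly predictable from them. That is unlikely when networks from similar climates vary so widely in scope and sampling, and moderate correlation mainly widens the intervals. The residual plots will reveal substantial curvature, while bootstrapping by study accounts for related networks sharing sites and methods.

The coefficients should therefore estimate the true association at a given size and connectance, in both sign and approximate magnitude, within sampling error. Each is the change in the metric, in standard deviations, per standard deviation of temperature variability. Signs can be trusted where the intervals clearly exclude zero, and the 75 antagonistic networks should give intervals roughly 1.5 times as wide, other things being equal. I'll report them as adjusted associations for each network class.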